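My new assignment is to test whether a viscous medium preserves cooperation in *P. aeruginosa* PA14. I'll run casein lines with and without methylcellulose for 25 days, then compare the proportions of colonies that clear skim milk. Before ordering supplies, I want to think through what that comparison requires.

Equal halo counts might conceal unequal cooperation. Casein-passaged PAO1 yields rpoS cheaters with normal halos, and PA14 may too. If they profit from neighbours' aminopeptidase, viscosity could alter their share.

I'll patch about 90 late halo-positive isolates onto ammonium-free M9 with 0.5% N-acetyl-L-glutamate and 0.5% sodium pyruvate, alongside PA14 and its rpoS null, for 24 hours at 37°C. Provided those controls separate, I'll screen both treatments and subtract poor growers, verifying several by sequencing and competition. Failing that, I'll define cooperators by rpoS sequence and unaided growth on casein before comparing viscosities.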